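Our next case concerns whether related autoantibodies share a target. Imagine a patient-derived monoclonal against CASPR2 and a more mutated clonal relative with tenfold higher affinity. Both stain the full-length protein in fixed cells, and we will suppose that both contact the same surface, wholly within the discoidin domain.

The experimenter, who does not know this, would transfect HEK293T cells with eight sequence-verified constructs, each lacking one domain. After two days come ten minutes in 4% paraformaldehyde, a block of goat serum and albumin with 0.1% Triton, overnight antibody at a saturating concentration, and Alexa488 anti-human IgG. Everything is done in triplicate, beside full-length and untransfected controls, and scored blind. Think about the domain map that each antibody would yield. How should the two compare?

A deletion map works by asking which part of a protein an antibody cannot do without. CASPR2 has a modular extracellular region, with an N-terminal discoidin domain followed by laminin G, EGF-like and fibrinogen-like domains. Because these fold largely as separate units, we can usually remove one and leave the surfaces of the others intact. Some deletions may hold the protein up in the endoplasmic reticulum, but Triton gives the antibodies access to the cell interior, so we do not depend on delivery to the surface. We also know that the epitope survives fixation, since both antibodies stain the full-length protein.

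We might wonder whether a tenfold difference in affinity could produce different maps. It could near the detection limit, where a poorly expressed construct might be visible with the stronger antibody and missed with the weaker. Here, however, both are applied overnight at saturation, so each occupies nearly all the available sites. The weaker one might lose a little more signal during washing, but bivalent binding to abundant, fixed antigen makes it unlikely that a positive would become a negative. Nor can higher affinity rescue binding when the whole contact surface has been removed.

We therefore expect the two maps to match. Both antibodies should stain full-length CASPR2 and the seven constructs that retain the discoidin domain, and both should fall to the untransfected background with the discoidin deletion. Brightness may vary between constructs with their expression, but it should do so in parallel for the two antibodies.

The experimenter would correctly assign both to the discoidin domain. In this clonal pair, the additional mutations have strengthened binding while leaving the target domain unchanged.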